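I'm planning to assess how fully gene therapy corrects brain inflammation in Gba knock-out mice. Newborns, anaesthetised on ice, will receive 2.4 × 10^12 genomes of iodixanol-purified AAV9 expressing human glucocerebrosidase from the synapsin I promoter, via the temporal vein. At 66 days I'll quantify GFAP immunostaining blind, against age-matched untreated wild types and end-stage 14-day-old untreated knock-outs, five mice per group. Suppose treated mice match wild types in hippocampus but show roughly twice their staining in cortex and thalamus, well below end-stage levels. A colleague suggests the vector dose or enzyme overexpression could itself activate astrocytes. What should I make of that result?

The dose is large, roughly 10^15 genomes per kilogram, so the colleague's suggestion deserves sizing up. Much of the vector lodges in liver and other organs, while some enters the brain broadly, including hippocampus, cortex and thalamus. Iodixanol purification removes much of the contaminating material, newborns respond weakly to capsid, and an acute reaction should have subsided by day 66. Persistent overexpression could last longer, but it should provoke astrocytes wherever neurons are well transduced. Hippocampus is normally among those regions and readily develops gliosis, yet it matches wild type. Toxicity would have to double staining in two regions while sparing a third with comparable exposure, which is possible but unlikely.

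Following the enzyme gives a simpler explanation. Only some neurons receive vector, the synapsin promoter largely excludes glia, and glucocerebrosidase passes inefficiently between cells. Uncorrected cells can therefore continue accumulating substrate. Cortex and thalamus are particularly vulnerable in neuronopathic Gaucher mice, so residual gliosis is expected exactly where it appears.

At the final step, GFAP reports astrocyte reactivity, which does not scale directly with total inflammation. The end-stage animals are also much younger, so they provide a severity benchmark but cannot support an exact percentage correction. Neither point undermines the comparison with age-matched wild types.

The result is best read as substantial but incomplete correction, with astrogliosis normalised in hippocampus and residual disease in cortex and thalamus. Vector-treated wild types would test the toxicity suggestion directly, but this pattern gives little reason to prefer it.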